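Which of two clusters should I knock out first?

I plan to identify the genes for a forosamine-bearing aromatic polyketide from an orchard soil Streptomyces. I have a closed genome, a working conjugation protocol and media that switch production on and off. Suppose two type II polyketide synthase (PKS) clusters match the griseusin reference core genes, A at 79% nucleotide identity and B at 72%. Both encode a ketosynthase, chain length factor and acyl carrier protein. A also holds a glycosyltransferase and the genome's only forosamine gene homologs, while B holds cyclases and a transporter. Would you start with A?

Yes, start with A.

Moderate scores like yours are good only for shortlisting, because the real producer can come second. In Streptomyces sp. CA-256286, the griseusin cluster scores below a competitor on every reference gene, and only that competitor has the cluster for the related compound auricin among its top database hits. There, the forosamine gene homologs sit in the weaker match, so ranking and sugar genes disagree.

Yours agree. A has the better score, a complete minimal PKS, a glycosyltransferase and the only forosamine gene homologs. That makes it the natural first hypothesis for both backbone and sugar, and you can follow the ordinary route.

1. Verify the annotation by searching the whole genome with tblastn, using the spinosyn proteins SpnO, SpnN, SpnQ, SpnR and SpnS. Their best hits should group with A's core genes.

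2. Grow matched cultures in your producing and nonproducing media, and measure the compound alongside both ketosynthase transcripts by RT-qPCR. Labs get differing results on how well sequence clues identify a producer, so check the agreement in your isolate. If only A rises with the compound, it is the likely source.

3. Set aside any N-acetylcysteine adducts when matching the compound's features to genes. They probably come from general detoxification by mycothiol, whose genes could lie anywhere, including within B.

4. Inactivate A's ketosynthase or chain length factor. Grow the mutant beside the parent in the producing medium and look for loss of the compound.

5. Put an intact copy of the gene back and look for production to return. Loss followed by restoration confirms the assignment.

Nothing you describe argues for moving B up the queue. Order the primers and build your first knockout construct against A.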